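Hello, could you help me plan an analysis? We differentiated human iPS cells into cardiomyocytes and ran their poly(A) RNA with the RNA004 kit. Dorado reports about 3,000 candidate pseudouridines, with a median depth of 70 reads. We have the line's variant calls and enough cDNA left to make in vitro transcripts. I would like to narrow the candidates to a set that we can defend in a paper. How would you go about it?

The customary move is to keep candidates that also show U-to-C mismatches. That habit comes from RNA002, and with your chemistry it would sacrifice many true sites, since even complete modification may leave almost no mismatch. Counting Cs as modified is also unsafe, as they may come from variants or misalignment.

I suggest this plan.

1. Make and sequence those unmodified transcripts, keeping your Dorado model and thresholds. Until then, your calls are provisional.
2. Drop variant positions and any with fewer than 20 reference-matching reads classified as modified or canonical.
3. From each site's modified fraction among those reads, subtract the control's false-positive rate for its centred 9-mer. Rank everything scoring at least 20%.
4. Treat sparse coverage, low-complexity sequence or another candidate modification within five bases as grounds for doubt. Investigate high-mismatch sites with little Dorado signal separately.
5. Claim high confidence only where independent evidence, ideally chemical mapping in cardiomyocytes, agrees.

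Not every group sees the same behaviour, so check your headline sites against oligonucleotides synthesised with and without pseudouridine.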